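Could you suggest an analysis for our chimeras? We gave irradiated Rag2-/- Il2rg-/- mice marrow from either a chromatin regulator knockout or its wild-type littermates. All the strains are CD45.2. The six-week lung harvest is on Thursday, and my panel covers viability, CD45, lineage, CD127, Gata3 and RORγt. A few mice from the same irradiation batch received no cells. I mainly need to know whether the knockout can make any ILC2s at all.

Most people would count Lineage- CD127+ Gata3-high cells and assign them all to the graft. That could conceal a complete block, because these hosts can keep a few immature lung cells with the same phenotype, and CD45.2 cannot tell you whose they are.

Add ST2 and CD25 before Thursday, since the host cells lack both. Harvest your untransplanted mice that day too. Reports of this background are limited and vary between labs, so those animals will tell you what your colony contains.

Gate Lineage- CD127+ Gata3-high RORγt- cells, then take the ST2+ CD25+ subset. This gate should be essentially empty without a transplant and well populated after wild-type marrow. Compare cells per lung as well as percentages, and verify engraftment through splenic B or T cells.

If knockout recipients clearly exceed background in that final gate, you have evidence of donor ILC2s. If their Gata3-high cells lack ST2 and CD25, they could be host cells, arrested donor cells, or donor cells with altered markers. Call that inconclusive until you have sorted and genotyped them.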